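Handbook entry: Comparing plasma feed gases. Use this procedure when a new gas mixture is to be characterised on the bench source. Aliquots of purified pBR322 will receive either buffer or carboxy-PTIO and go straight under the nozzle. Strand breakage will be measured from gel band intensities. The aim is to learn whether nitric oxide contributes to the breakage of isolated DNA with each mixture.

1. Compare exposed plasmid with and without about 0.1 mM carboxy-PTIO for each gas. This ordinary comparison is valid because the scavenger meets naked DNA just before exposure.
2. Hold volume, buffer, nozzle distance and exposure time constant, since each can alter the dose of reactive species.
3. Run untreated plasmid on the same gel, because every preparation starts with some nicked molecules.
4. Divide the supercoiled signal by the total DNA signal in each lane to allow for loading differences. A higher fraction with scavenger means protection.
5. Keep the conclusion to isolated DNA. In embedded human lymphocytes, incubation with carboxy-PTIO from a distilled-water stock can itself give around 60% comet damage. Other labs see no harm in other systems, so check any cell experiment with a matched, unexposed, scavenger-only sample. This procedure contains no cells and needs no such addition.
6. Enter the protection for each mixture in the source log. Where it is reproducible, record it as support for nitric oxide's involvement in plasmid breakage.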